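Read hastily, a low signal from the heme sensor HS1-M7A says that a yeast strain is deficient. Often the strain is healthy, and the oddity lies in the standard laboratory yeast, whose faulty Hap1 regulator keeps free heme high.

A plasmid backbone PCR in Bacillus subtilis WB800 invites another misreading. The band suggests successful transformation, but can come from vector DNA left in the chromosome during the strain's construction. In each case, the stock's history shows up as data.

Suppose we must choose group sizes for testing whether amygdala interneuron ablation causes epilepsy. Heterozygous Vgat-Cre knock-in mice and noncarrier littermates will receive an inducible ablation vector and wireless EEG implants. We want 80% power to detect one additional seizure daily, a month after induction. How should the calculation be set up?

The calculation borrows an engineered line's untreated rate from other animals, so anything inherited with the line will count as effect. Like the yeast reference, noncarriers may give the wrong baseline, and like the bacterial host, carriers may be positive already. Related Vgat-FlpO heterozygotes can seize after injection and implantation without ablation, about as often as mice weeks after it. The evidence is thin and the cause unresolved, but if this line behaves similarly, more mice would only sharpen an inflated estimate.

First run a pilot in operated, unablated carriers, with two weeks' recovery and at least one week of continuous video-EEG. Use its rate and variability to size two randomized carrier groups. Give both a pre-ablation baseline and four weeks of recording after treatment, and power the study on the difference between their changes in seizure frequency.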